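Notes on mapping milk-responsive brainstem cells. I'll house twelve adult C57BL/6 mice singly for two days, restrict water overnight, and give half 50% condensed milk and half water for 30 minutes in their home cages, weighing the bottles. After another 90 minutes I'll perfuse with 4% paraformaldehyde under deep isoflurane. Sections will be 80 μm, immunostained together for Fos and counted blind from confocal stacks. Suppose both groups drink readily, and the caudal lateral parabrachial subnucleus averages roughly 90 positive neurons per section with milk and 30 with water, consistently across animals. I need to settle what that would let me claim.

Let's start with what Fos mapping relies on. It works best in rested animals given a discrete stimulus, with neurons that have a low baseline and make Fos protein within an hour or two. We perfuse two hours after drinking begins, which suits that timing, and terminal isoflurane comes too late to generate new protein. But our mice are thirsty, and the lateral parabrachial nucleus handles fluid balance, so the quiet baseline deserves a look.

Could restriction and rehydration produce our signal? They may well contribute to the 30 cells in the water group. However, both groups were restricted and both drank, so the shared effect cannot explain the extra 60. We would need a difference in hydration or volume large enough to triple the count. Diluted condensed milk is concentrated and will rehydrate differently, so some contribution is possible, but that is a consequence of drinking milk. It limits which property we can credit while leaving the comparison intact. The bottle weights will show whether intake differed greatly.

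The staining also assumes that antibody reaches the nuclei, which is easier in the usual 30–40 μm sections than in our 80 μm ones. We could undercount in the middle, and the confocal stacks will show that. Still, with the sections stained together, both groups should lose a similar fraction. To manufacture our result, penetration would have to be about three times better in the milk animals, and we have no reason to expect that.

So we can claim that, in water-restricted mice, drinking condensed milk produces about three times as many Fos-positive neurons in the caudal lateral parabrachial subnucleus as drinking water. Calling this a milk-responsive population is justified. We cannot yet say whether it responds to sweetness, fat, calories, osmotic load or pleasure, or whether it drives consumption.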